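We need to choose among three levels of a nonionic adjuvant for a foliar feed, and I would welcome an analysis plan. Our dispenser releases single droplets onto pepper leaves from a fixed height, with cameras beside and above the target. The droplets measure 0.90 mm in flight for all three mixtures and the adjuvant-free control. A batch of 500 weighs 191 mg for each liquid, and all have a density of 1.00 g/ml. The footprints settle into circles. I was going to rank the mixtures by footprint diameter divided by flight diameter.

Go ahead with that ratio. The circumstance that would rule it out is air inside the droplets, which can occur when surfactant solutions are pipetted, particularly the stronger ones. Air inflates the flight diameter and can make a good spreader score badly. One then has to compare areas at equal liquid volume and calculate the reference diameter from that volume.

Your weights settle the matter. Each droplet weighs 0.382 mg and so contains 0.382 µl. A sphere of that volume has a diameter of (6V/π)^(1/3) = 0.90 mm, matching your images for every liquid. The usual analysis applies.

1. Calibrate both cameras with a scale in the plane of measurement, so that their lengths are comparable.

2. Put all four liquids on each leaf, at randomly assigned dry spots away from the midrib. Use leaves from several plants and keep your present release height.

3. Measure D₀ for each droplet in the last few frames before contact.

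4. Choose a time by which all the liquids have finished spreading but have not noticeably dried. Measure the footprint diameter D at that time in every recording.

5. Calculate the spreading factor, β = D/D₀, for each droplet. Count rebounds and splashes separately.

6. Average β for each liquid on each leaf, then compare the liquids with leaf as a block. Rank the means and show their uncertainty.

7. Give the improvement from each adjuvant level to the next. If the highest adds little, the middle level may be the better purchase.

Because your droplets start at the same size and end as circles, a larger β means a larger wetted patch. The result describes single droplets at this size and speed, so confirm your choice with the actual sprayer before making claims about how much feed the crop retains.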